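A toxicologist filming airway cilia would naturally trust a beat frequency if plenty of the image were also moving. Yet both numbers can stay substantial in mostly dead tissue, perhaps because loose cells keep stirring. They come from the same image fluctuations, so neither vouches for the other.

A formulator may be equally reassured when thermal, diffraction and infrared tests all suggest that milling has packed a drug into its carrier. Powder that has lost much of its drug, probably through impact heat and shear, can pass all three. In both fields, success and failure look alike to every test chosen.

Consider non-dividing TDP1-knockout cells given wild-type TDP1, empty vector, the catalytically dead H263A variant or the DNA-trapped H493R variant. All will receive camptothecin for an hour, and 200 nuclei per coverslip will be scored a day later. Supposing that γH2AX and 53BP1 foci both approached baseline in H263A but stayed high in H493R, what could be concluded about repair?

Here too, one event could deceive both tests. Foci disappear when breaks are joined, but also when their common signaling pathway stops marking them, just as a melting peak disappears whether a drug is enclosed or destroyed. The result would establish only foci clearance. H263A can in fact retain more breaks than H493R, although the evidence is narrow and a signaling defect remains unproven.

The ranking must come from the DNA itself. Run neutral comets on all four lines, above all H263A, at the dose used for foci. In three independent experiments, subtract control from treated tail moment at washout and 24 hours, and rank by the later value. Where foci and tails disagree, count fragments by premature chromosome condensation. If tails and fragments persist, report unrepaired breaks that foci fail to detect.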